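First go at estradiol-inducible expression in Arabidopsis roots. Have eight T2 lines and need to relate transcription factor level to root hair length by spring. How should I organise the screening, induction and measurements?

I'd narrow the eight lines to three, run an estradiol dose series, and measure factor level and hair length in the same roots. Start growing plants for seed now, because getting T3 takes about three months.

Sow about 100 T2 seeds per line on selection and favour those segregating 3:1, suggesting a single locus. In parallel, test seedlings on 10 µM beta-estradiol or solvent for 24 hours, using root RT-qPCR or fluorescence if the factor is tagged. Keep lines with low leak, normal uninduced hairs and even induction. Grow 10 to 12 resistant plants from each and identify homozygotes by their fully resistant progeny. Recheck induction in T3, as silencing is common.

While waiting, pilot the assay in T2. Stratify for two days and grow vertically on half-strength MS, pH 5.7, with 1% sucrose and 1% agar, without antibiotics. At four or five days, transfer to 0, 0.01, 0.03, 0.1, 0.3, 1 and 10 µM estradiol. Use a 20 mM DMSO stock, add it to cooled agar, and match the solvent throughout. Include wild type at zero and the top dose. Mark each root tip at transfer so that you score only new growth, and stick to one agar batch, since hairs are sensitive to nutrient differences.

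Check expression at 6 and 24 hours and image at 24 to 48 hours. In Fiji, measure about 20 fully grown hairs per root on 10 to 15 roots per condition, blind, in three independent experiments. Average per root, and record root growth too, because stunting can confound the result.

Plot length against measured expression, since induction can be patchy and varies between lines. With a fluorescent tag, measure nuclear signal in growing hair cells and follow them to their final length. Without one, use RT-qPCR on pooled root tips from the same plates, remembering that this gives average transcript level. If T3 seed runs late, fluorescent or genotyped T2 seedlings can still give you the answer by spring.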